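Early differences can be erased while an experiment runs, leaving the last reading a poor guide to what went before. Moist bulk feeds for insect larvae heat themselves on different schedules, probably through microbial activity and larval growth. Two feeds in one room may differ sharply midway yet match at harvest, so growth gets credited to nutrition alone.

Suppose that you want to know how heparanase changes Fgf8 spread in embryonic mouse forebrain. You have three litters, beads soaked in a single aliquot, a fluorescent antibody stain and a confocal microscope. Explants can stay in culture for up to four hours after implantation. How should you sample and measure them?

Here too, a condition equalised at the outset has time to drift unseen.

| Role | Larvae | Explants |
|---|---|---|
| Variable tested | Feed | Heparanase |
| Assumed equal | Temperature | Bead strength |
| Outcome | Growth | Gradient |
| Missed at harvest | Early heating | Early excess of Fgf8 |

A four-hour sample would understate spread, since the treated gradient is above control at one hour but nearly gone by four.

Unlike the feed temperatures, the beads finish unequal. Those in treated tissue lose about half their signal, possibly through faster release or lower stability, and you can see this if you measure them. Fix parallel groups at one, two and four hours. Read a thin band just inside each bead's rim, and read the tissue separately in 10 µm rings out to 200 µm, subtracting blank-bead background from both. Assign differences to the tissue only where bead signals agree.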